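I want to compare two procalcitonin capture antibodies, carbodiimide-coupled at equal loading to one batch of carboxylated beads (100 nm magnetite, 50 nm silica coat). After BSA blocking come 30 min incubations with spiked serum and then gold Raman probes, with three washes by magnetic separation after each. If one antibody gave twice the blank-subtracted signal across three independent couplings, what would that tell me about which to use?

Use the antibody that gave twice the signal, since it is the better capture reagent in this format. The bead batch, loading, serum, probes and washes are shared, so bead losses and Raman enhancement should affect both about equally. Blank subtraction accounts for background binding, and agreement across three independent couplings makes a lucky preparation unlikely.

The advantage need not mean twice the affinity. That antibody might tolerate carbodiimide coupling better, sit in a more useful orientation, or leave the detection epitope more accessible. Any of these is a real benefit in the assay you will run, so you don't need to separate them before choosing.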